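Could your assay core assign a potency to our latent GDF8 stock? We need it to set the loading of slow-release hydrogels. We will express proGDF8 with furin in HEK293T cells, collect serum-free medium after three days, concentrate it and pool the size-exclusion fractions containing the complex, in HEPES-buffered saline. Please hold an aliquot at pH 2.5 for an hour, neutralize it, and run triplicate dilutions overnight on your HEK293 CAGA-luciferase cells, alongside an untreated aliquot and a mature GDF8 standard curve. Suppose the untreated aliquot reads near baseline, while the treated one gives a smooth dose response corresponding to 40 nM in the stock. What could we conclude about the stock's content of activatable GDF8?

A quiet untreated aliquot and an active acid-treated one are what we would expect from latent GDF8. To turn that into a loading figure, though, we need to consider everything the acid could have changed.

Neutralization adds salt, but that should become negligible over the dilution series and is unlikely to produce a smooth CAGA response. Incomplete activation, acid damage or rebinding of the prodomain could lower the reading. Those affect how much GDF8 we recover, but would not create activity.

Acid also activates latent TGF-beta, which HEK293T cells can secrete themselves. Serum-free medium removes the serum contribution but leaves that source. Your preparation has no affinity step, so concentration retains both proteins, and the small latent TGF-beta complex is close enough in size to latent GDF8 to enter the same pool. Our reporter responds to both, and the untreated aliquot would be quiet in either case.

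Would there be enough to matter beside an overexpressed protein? By mass it would probably be minor, but these cells can respond to TGF-beta at concentrations tens of times lower than they need for GDF8. Around a nanomolar in your concentrated stock could therefore supply much of the apparent 40 nM. A smooth curve, even one parallel to the standard, would not separate them, because both signals pass through the same Smad pathway. Your hydrogels could then be underloaded with GDF8 while carrying a different potent factor.

We would report 40 nM GDF8 equivalents of total acid-activated reporter activity, with the GDF8 content still unassigned. Before you set the loading, we would repeat the treated series with a saturating pan-TGF-beta neutralizing antibody, and confirm on standards that it blocks TGF-beta while sparing GDF8. The surviving activity would be our working estimate of GDF8 activatable under these conditions. I am confident that the original result cannot establish that number. Whether TGF-beta actually contributes much in your stock remains an open risk, and the full 40 nM may survive.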